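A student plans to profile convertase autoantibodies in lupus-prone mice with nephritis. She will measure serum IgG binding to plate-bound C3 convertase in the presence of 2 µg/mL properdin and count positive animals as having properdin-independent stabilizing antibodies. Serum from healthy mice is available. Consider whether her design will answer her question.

**Does a positive well establish independence?**

No. Most human sera that stabilize only under properdin blockade still test positive, as this dose only partly reduces binding, conceivably through competition. Mice might behave similarly.

**Would a whole-serum functional assay suffice?**

No. It misses sera that need blockade.

**What should she do?**

She should test several positive sera hemolytically with and without verified blockade of mouse properdin, against matching healthy controls. Independence requires stabilization in both conditions. If any works only under blockade, she should type every mouse by function, using binding titrations as support.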